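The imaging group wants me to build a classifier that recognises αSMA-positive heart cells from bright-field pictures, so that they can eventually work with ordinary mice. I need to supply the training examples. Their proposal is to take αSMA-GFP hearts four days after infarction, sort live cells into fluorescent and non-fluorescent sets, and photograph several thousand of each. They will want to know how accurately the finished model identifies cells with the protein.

A reporter can give a mostly pure positive population while missing most of the cells that carry the protein. That is what happens in αSMA-GFP hearts four days after infarction: most GFP-positive cells contain αSMA, but about four in five αSMA-positive cells have no GFP.

For my classifier, this means that most cells of the kind I want would be labelled as negatives. Training would penalise the model for recognising them. A held-out test set would carry the same wrong labels, so even an excellent accuracy score would not expose the problem.

Could I rescue day 4 by keeping only fibroblasts? The missed cells might be vascular mural cells, in which case GFP-negative fibroblasts could be valid negatives. They might instead be cells whose GFP lags behind the protein. That is unsettled, and day 10 works under either explanation, because reporter and protein then agree closely in both directions.

Had the group needed an earlier day, I would co-stain a sample from that day for αSMA and a fibroblast marker. Among fibroblasts, I would divide the double-positive count by the GFP-positive count for purity, and by the αSMA-positive count for capture, and use GFP only if both were high. Their request does not depend on early cells, though, so I can accept a model trained on a later stage.

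These are my steps. I will harvest on day 10 and digest the ventricles to a cell suspension. I will exclude dead cells with 7AAD, set GFP background using uninjured fibroblasts, and sort both populations. Before naming the non-fluorescent set αSMA-negative, I will fix and stain a portion for the protein, expecting little staining. With that result in hand, I will train and test on pictures of the live day 10 cells and report the accuracy for that stage.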